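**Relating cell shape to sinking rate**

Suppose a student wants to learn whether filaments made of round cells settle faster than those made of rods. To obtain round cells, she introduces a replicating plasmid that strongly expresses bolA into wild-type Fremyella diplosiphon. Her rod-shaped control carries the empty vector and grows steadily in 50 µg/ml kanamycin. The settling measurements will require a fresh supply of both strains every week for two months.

Most people would try 50 µg/ml, then halve it until something grew. However, a culture can grow at first on roughly four times the dose it can sustain, and disintegrating filaments make settling rates meaningless. Selection is thought to favor additional plasmid copies, and hence lethal amounts of BolA. The student should therefore continue the twofold dilutions to about 1.5 µg/ml and passage every culture several times, rejecting any dose at which centrifuged samples show the blue or pink supernatant of lysis. She should expect to end up near 3.5 µg/ml, and grow both strains there for her measurements.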